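A blot for PGP9.5 is supposed to measure the nerve supply of a tissue. In the mouse heart, however, muscle cells make most of this "nerve marker", and make more after an infarction. The band can therefore strengthen while nerves disappear.

A comparable trap awaits those mapping HUSH, a protein complex that silences genes. Its convenient component, MPP8, also sits on the genome without it, so more MPP8 can accompany less HUSH. In each case, a signal has two sources that need not move together.

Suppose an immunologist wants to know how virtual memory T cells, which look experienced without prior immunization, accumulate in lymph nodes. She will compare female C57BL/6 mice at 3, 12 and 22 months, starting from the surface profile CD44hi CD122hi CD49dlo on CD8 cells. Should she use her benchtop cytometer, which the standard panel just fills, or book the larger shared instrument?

Her count also trusts one signature to have one source throughout. The surface profile stands where PGP9.5 and MPP8 stood, and the counterpart of muscle or stray MPP8 is a regulatory T cell bearing Ly49 receptors. In spleen, these cells can share the profile, peaking in middle age while virtual memory cells keep increasing. If lymph nodes behave likewise, she would overstate the early rise and understate the late one. That needs checking, especially as laboratories' findings are mixed even for spleen.

Unlike ground-up heart, her sample can still be separated cell by cell. She should book the larger instrument and split the gate with the anti-Ly49 antibody 14B11 in its own channel. A fixed aliquot should show the regulatory marker Helios enriched in the positive fraction. She should then count Ly49− and Ly49+ cells separately in every mouse.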